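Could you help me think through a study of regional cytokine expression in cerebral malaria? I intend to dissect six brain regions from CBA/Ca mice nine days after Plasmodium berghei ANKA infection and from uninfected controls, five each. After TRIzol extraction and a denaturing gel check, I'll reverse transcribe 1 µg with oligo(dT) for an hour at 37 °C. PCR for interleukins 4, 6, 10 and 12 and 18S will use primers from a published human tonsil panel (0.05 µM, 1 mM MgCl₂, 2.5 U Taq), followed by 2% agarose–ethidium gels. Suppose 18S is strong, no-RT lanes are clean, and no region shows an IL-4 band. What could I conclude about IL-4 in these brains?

A blank lane is informative only if the reaction could have amplified mouse IL-4, and your primers were designed for human sequences. IL-4 is poorly conserved between the two species, with very roughly a third of coding positions differing. A 20-base primer would then carry around six or seven mismatches, when even one or two near its 3′ end can prevent extension. Both primers have to work, so amplification is unlikely however much transcript is present.

Your conditions make that harder. At 1 mM MgCl₂, a typical 0.8 mM total dNTP mix would bind most of the magnesium, and 0.05 µM primer is roughly four to ten times below the usual level. That is still enough primer to make a few hundred nanograms of a 300-base product in 50 µl, so a visible band is possible, but annealing is less forgiving for a rare, mismatched target.

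The strong 18S band doesn't test any of this. Its sequence is almost identical in humans and mice, and it is so abundant, roughly 10¹¹ copies per microgram of RNA, that incidental priming during an oligo(dT) reaction supplies ample template. IL-4 message could easily be a million times rarer or more. Clean no-RT lanes show only that contaminating DNA isn't producing bands.

You could therefore conclude nothing about whether IL-4 is expressed, differs between regions or changes with infection. The likeliest explanation is that the human primers don't recognise the mouse transcript, and the other three interleukin assays need the same scrutiny. Switch to mouse-specific, intron-spanning primers, starting around 0.2–0.5 µM with 1.5–2 mM MgCl₂, and confirm the product using stimulated mouse splenocytes. Then dilute that positive RNA into brain RNA to establish a detection limit, preferably by qPCR. A negative would then mean that IL-4 mRNA is below that limit on day nine.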